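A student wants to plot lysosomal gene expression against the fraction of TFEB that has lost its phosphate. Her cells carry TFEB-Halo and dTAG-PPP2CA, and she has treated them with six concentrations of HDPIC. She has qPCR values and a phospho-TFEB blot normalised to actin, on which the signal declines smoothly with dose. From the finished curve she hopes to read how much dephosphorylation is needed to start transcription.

Derive the horizontal axis first. Phospho-signal P is proportional to target abundance T times the phosphorylated fraction f. With each expressed relative to vehicle:

f = P / T.

Normalising only to actin assumes T = 1. Yet chloroalkane HaloTag-dTAG bridges such as HDPIC can lower T dose-dependently, making TFEB-Halo fade without shifting. If P and T both halve, f is unchanged, and her axis is measuring protein loss.

She should therefore blot total TFEB, divide the whole smear by actin to obtain T, and calculate f. Because catalysis needs a working enzyme, she should repeat the doses with matched levels of active PPP2CA, inactive H118Q and dTAG alone. A lower f or faster band counts only if it requires compound and active phosphatase. Fading in every line indicates depletion.

If only T falls, she should switch to bromoTAG-dTAG with non-covalent BDPIC, starting at 100 nM for two hours. The same enzyme dephosphorylates TFEB rapidly through that bridge, which is why each target's tags and ligand need validating. She must then collect fresh qPCR data, including at endogenous expression, where even nuclear TFEB may induce little transcription.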